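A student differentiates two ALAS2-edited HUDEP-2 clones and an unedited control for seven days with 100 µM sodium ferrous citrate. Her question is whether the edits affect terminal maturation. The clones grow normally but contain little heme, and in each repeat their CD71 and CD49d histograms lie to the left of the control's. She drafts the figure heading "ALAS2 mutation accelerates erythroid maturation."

**1. Do two reproducible markers justify her heading?**

They do not. Disturbed heme and iron metabolism can lower both in cells that are actually less mature. Their agreement may reflect a shared bias that every repeat preserves. "Accelerates" also requires a time course.

**2. What should decide which culture is further along?**

Morphology should decide. She should count the four erythroblast stages on coded May-Grünwald-Giemsa cytospins, favoring nuclear condensation and diameter over heme-dependent color, and look for ring sideroblasts with Prussian blue. Because microscopy is imperfect too, she should repeat the differentiation with 1 mM 5-aminolevulinic acid. Restored heme, more late forms and fewer rings would support a heme-dependent defect. Evidence for misleading markers comes from very few models, so she may claim impairment only if her slides show it.

**3. If the clones lag, how should she control later assays for stage?**

She should collect unedited cells earlier, perhaps on day 5, verify that they look no more mature than the clones, and include them in each assay. Sorting on CD71 or CD49d would bring the bias back.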